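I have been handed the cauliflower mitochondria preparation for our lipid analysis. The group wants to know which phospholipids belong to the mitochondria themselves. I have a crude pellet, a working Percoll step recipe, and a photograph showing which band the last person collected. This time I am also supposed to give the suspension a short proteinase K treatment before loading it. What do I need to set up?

I cannot trust that photograph for digested material. Protease can send intact mitochondria deeper, probably by releasing buoyant scraps of other organelles, so the old position could give me mostly foreign lipids. The evidence is from Acanthamoeba, and cauliflower may not follow it.

I will put an isotonic 50% Percoll layer at the bottom and spin digested and undigested portions side by side. I will save every interface separately, looking particularly one step down. Mitochondrial and contaminant markers, together with protection of an intermembrane-space protein, will determine which fraction I extract.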